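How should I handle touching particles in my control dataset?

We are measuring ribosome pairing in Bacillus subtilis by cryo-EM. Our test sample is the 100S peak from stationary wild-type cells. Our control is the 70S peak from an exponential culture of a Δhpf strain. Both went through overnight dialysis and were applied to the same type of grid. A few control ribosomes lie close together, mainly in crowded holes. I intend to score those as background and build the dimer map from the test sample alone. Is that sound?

Your plan is sound. The time to distrust a 70S control is when the cells make long-form hibernation promoting factor (HPF). That protein forms a dimer, and a ribosome carrying it can leave the gradient as a monomer and then, probably through the spare binding domain, join an empty ribosome. With wild-type B. subtilis, you would need to allow for real dimers even in exponential-phase 70S material.

Your control comes from a Δhpf strain, however. It has no HPF to link ribosomes during dialysis or at any other stage, and occasional contacts in crowded holes are what chance would produce. You can follow the ordinary workflow.

1. Choose micrographs with comparable ice thickness and particle density in the two datasets. This matters most for your background estimate, since accidental contacts increase with crowding.
2. Fix one rule for calling a pair, and apply it by hand to a subset of each dataset.
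3. With D pairs and M single ribosomes, work out 2D/(2D+M) for each sample. Report the control value as the chance background alongside the test value. These figures describe your grids rather than living cells.
4. Process the control as single 70S particles. There is no reason to search it for extra dimers or to run another gradient.
5. In the test data, compare automated picks with your manual ones. Pick by hand if the dimers are badly centered or monomers persist through classification.
6. Classify the test pairs and retain those with a well-defined 30S–30S interface, accepting more than one angle between the partners.
7. Refine the retained particles with a soft mask over a single ribosome or subunit so that flexibility does not smear the map.

State the control's genotype in your methods so that readers can see why it serves as background.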